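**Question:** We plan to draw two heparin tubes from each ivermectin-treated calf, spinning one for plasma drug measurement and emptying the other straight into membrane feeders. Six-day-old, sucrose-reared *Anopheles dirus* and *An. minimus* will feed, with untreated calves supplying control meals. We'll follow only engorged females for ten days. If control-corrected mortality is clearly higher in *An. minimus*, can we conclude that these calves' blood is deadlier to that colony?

**Best answer:** Unequal willingness to feed is the obvious objection, but you score only engorged females.

I would ask whether anything stands in for the real exposure, since a substitute can shift two species' responses differently while their controls look normal. At equal ivermectin concentrations, plasma kills fewer *An. dirus* but more *An. minimus* than whole blood does, for unknown reasons. Prolonged vitamins could also widen your gap by making *An. dirus* more tolerant, which stopping them at 48 hours largely avoids.

Those distortions need an altered meal or a supplemented diet, and you have neither. Your plasma goes only to the chemist, while the mosquitoes, raised on sugar, drink the very blood you are asking about. So yes, report that it is deadlier to your *An. minimus* colony.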